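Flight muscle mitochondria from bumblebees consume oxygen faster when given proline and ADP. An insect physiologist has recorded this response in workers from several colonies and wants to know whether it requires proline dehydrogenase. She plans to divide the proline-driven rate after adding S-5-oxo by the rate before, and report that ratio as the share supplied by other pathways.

Suppose the enzyme supports a share s of the rate, and the compound blocks a fraction e of that share. Her ratio is 1 − es, which equals the other pathways' share only when e = 1.

Yet e varies even between mouse organs: 10 mM S-5-oxo inhibits liver mitochondrial respiration on proline while essentially sparing kidney. Tetrahydro-2-furoic acid (THFA) inhibits both. A ratio near one thus cannot exclude the enzyme.

She should begin with 2, 5 and 10 mM THFA at constant proline. Mouse behavior may not transfer, so she must check both compounds at matching doses against enzyme activity in permeabilized bee mitochondria.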